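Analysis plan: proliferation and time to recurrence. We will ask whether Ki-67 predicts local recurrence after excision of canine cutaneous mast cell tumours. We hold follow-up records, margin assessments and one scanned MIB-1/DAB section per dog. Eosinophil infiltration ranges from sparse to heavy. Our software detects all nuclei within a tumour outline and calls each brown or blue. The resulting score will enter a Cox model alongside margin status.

The predictor will be strongly positive nuclei divided by tumour area in mm². Granulocytes often stain weakly and nonspecifically, so counting every brown nucleus, even per area, could make inflammation look like proliferation in the model.

Blind to outcome, we will grade nuclei by intensity, setting the strong limit on inflamed slides to exclude recognisable granulocytes while retaining clearly labelled tumour nuclei. Percent positive will remain secondary, since paler tumour cells also proliferate. Because strong staining is not proven tumour-specific, we will check against manual counts and refit without markedly inflamed tumours, treating prognostic findings as exploratory.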